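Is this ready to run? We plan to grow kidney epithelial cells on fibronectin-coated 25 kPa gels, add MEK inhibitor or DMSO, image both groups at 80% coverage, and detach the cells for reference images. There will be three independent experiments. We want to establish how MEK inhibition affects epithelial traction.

Best answer: You are drawing a general conclusion from a ratio taken at one degree of crowding. If its two terms follow different curves, that choice helps decide the answer. Particles tethered to a vibrating sensor show this: energy loss divided by frequency shift falls as more bind, although the particles are identical.

Here the unsteady term is DMSO traction. For unknown reasons, it can fall almost threefold as the sheet closes while inhibited cells hold steady. You might report that the drug weakens traction, yet find the opposite at closure. The evidence is thin, so the size may differ for you.

Matching at 80% cannot reveal that reversal. Add fully closed cultures of both groups, seeded more densely so that timing stays equal. Run all four conditions together, and graph each group's absolute traction at both coverages.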